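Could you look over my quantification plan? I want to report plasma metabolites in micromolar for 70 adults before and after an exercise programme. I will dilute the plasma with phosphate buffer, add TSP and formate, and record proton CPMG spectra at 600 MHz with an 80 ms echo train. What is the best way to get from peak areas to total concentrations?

The usual route is to scale each area to TSP, but both sides of that ratio are distorted in plasma. TSP loses signal with albumin, and protein also weakens the metabolite peaks. Even against a sound reference, expect values up to 30% low, and sometimes only half the total.

The weakened peaks also get wider, which lets you estimate the loss.

First, calculate visible concentrations against your added formate. Then run well-shimmed, protein-free standards, including formate, under matching conditions, and measure full widths at half maximum in Hz.

For each plasma spectrum, subtract the standard formate width from the sample formate width to get the shim term. Subtract that term and the metabolite's standard width from its plasma width. The remainder is the excess width:

Total = visible concentration × (0.567 × excess width + 0.9984)

At your settings, this brings resolved peaks within about 10% of the total. Use another assay for missing or heavily overlapped peaks, and correct all the rest separately for each person at each visit.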